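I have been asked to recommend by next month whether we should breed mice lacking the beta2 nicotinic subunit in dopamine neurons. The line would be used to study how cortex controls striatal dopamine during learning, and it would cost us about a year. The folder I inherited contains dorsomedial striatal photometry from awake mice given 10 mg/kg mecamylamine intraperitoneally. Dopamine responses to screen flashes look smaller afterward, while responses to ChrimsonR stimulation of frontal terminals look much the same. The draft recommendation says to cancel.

Cancelling makes sense only if the cortical response really bypasses nicotinic receptors, and these files cannot tell me that. The smaller flash response is tempting as a positive control, but it validates the dose only for flashes. Systemic mecamylamine can spare an optogenetic response that local delivery would cut by more than half.

Could I just inject more? Peripheral effects leave little room. Could I dim the light? The idea that strong drive overwhelms a partial block is untested, so another null would decide nothing. I need the drug at the recording site, and my plan is as follows.

1. I will request a cohort with optofluid cannulas, which carry light and fluid to one spot. Our plain-fiber mice would need infusion access added.
2. On each drug day I will make and filter 2 µg/µL mecamylamine in sterile saline, then mount it on the pump in a 10 µL gas-tight syringe.
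3. I will take a 7.5-minute baseline with a stimulus every 30 seconds, using 10 ms pulses at 625 nm and 5.5 mW, singly and in 20 Hz trains of three and ten.
4. I will infuse for 10 minutes at 0.06 µL/min, delivering 1.2 µg, and rerun the recording.
5. Each mouse will also get saline on a different day, in counterbalanced order, so I can see what fluid and rundown cost.
6. Using peaks within two seconds of stimulation, I will calculate 100 × after / before and compare treatments within mice for each pulse number.

The recipe has only narrow support, and NMDA receptor block could mimic the effect I am looking for. Before committing a year, I want to see evoked acetylcholine survive the infusion. If it does, and dopamine falls well beyond the saline loss, the rationale for breeding stands. For now, I will ask that the decision wait.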